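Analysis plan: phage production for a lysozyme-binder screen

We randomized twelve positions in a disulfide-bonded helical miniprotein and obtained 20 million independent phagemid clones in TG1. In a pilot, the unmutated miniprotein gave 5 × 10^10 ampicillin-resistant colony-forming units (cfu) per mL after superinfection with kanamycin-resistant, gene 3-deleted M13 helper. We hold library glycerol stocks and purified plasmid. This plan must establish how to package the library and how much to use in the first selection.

The pilot contained no randomized variants, so it cannot predict library yield, which may be several logs lower. Phagemids encoding harmful variants might spread among TG1 cells through F pili, although this mechanism is unproven.

We will first superinfect small cultures of parent, library and an equal mixture. If the library yields well, we will keep superinfection. A mixture yielding far below half the parent titer will indicate that the library suppresses other producers.

If library yield collapses, we will electroporate the plasmid pool into F-negative DH5alpha already carrying the helper genome. Expected retention is 1 − exp(−T/N) for T transformants and N equally abundant clones, so 60 million transformants should retain 95%. Recovered cells will grow overnight at 32°C in non-baffled flasks with 50 µg/mL ampicillin and 70 µg/mL kanamycin.

We will titer on TG1, aiming for at least 10^10 cfu/mL, at which 1 mL supplies 500 copies per clone. Sequencing before and after packaging will assess diversity. Selection outputs will be recovered in TG1 and their plasmids packaged the same way.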